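A psychologist inducing feelings of detachment would naturally assume that a nature video does nothing. Yet watching one alone in dim light raises detachment too, possibly through passive immersion, and so the induction looks weaker than it is.

A pharmacologist likewise trusts PIR3.5, the inactive counterpart of the kinase inhibitor IPA-3. In some leukaemia lines, for unknown reasons, it kills more cells than the inhibitor, so subtracting it gives nonsense. Both controls push the outcome in the treatment's direction.

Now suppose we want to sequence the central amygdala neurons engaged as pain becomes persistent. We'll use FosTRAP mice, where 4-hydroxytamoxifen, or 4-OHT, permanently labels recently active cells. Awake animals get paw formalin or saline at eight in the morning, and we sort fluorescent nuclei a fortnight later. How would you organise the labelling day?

Ask what the control animal experiences, because anything that drives your readout there will be discounted from the treatment. It is grasped and punctured, and its amygdala responds. Saline is our video, our toxic analogue. Label early, and both samples will include procedure-responsive cells, diluting whatever distinguishes the pain population.

The psychologist can switch to a reading task, but we can't deliver formalin without the needle. Fortunately, in this system the two responses last for different times. Saline still raises labelling with a two-hour delay, yet is close to baseline at five, when formalin remains effective. So pick your delay by that contrast, however tempting the one-hour Fos peak may be. Give 4-OHT at one in the afternoon. The timing evidence is thin, so before sequencing, verify that saline mice resemble mice given 4-OHT alone.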